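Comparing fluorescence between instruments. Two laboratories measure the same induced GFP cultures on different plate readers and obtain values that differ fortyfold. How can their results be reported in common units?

Calibrate both readers against shared standards and report molecules of equivalent fluorescein (MEFL) per particle. Raw fluorescence units are arbitrary, so a fortyfold difference is unremarkable.

- Read a twofold series of sodium fluorescein, starting at 10 µM in PBS, and fit the linear range.
- Convert OD600 to particle number using a dilution series of roughly 1 µm silica microspheres, resuspending just before reading.
- Use the same plate type, volume and settings for standards and samples, with fixed gain and wavelengths near 485 and 520 nm.
- Subtract medium blanks, convert both readings, and subtract the per-particle fluorescence of cells lacking GFP.

If disagreement remains, check for detector saturation and mismatched filters. A simpler alternative is to report values relative to a shared constitutive GFP strain, which suffices for comparisons between these two laboratories.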